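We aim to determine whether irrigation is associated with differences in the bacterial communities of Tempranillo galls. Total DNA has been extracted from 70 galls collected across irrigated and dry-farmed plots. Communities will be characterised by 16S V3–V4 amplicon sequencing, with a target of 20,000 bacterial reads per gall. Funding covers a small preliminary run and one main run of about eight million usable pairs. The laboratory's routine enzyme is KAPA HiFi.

Because conventional primers would yield predominantly chloroplast sequence, our reverse primer will terminate on a base shared by most bacteria but not by grapevine chloroplast. It will be synthesised with one phosphorothioate bond between its last two nucleotides. Without this protection, we would expect KAPA HiFi to edit away the discriminating base and amplify chloroplast again. Non-proofreading Taq will be our fallback.

We will assess database coverage, requiring perfect matches over the final five bases, and report poorly covered groups such as Cyanobacteria.

Evidence on editing is not fully consistent between laboratories. We will therefore first sequence two extracts per watering regime with both conventional and protected primers, verifying organelle reads against host references. Persistent chloroplast will trigger a review of the mismatch, bond and polymerase.

Only after near-complete suppression will we provisionally anticipate 30–90% bacterial reads and a chiefly mitochondrial residue. Capacity equals usable pairs times bacterial fraction, divided by the product of depth and pooling margin: 8,000,000 × 0.3 / (20,000 × 1.5) = 80 samples. We will recalculate with the lowest pilot fraction and consider a mitochondrial blocker if depth falls short.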